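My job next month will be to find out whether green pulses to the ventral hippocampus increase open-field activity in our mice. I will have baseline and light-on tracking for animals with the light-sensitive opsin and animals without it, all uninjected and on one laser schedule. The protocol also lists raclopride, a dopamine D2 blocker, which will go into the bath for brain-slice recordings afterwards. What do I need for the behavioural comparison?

I should simply compare the two groups as planned. Raclopride caught my eye because mice injected with 1 mg/kg become more active in the open field during pulsed green illumination of the ventral hippocampus, even when they lack an opsin. Testing under that drug calls for drugged controls. Here, though, it only ever touches slices, so undrugged controls match my animals.

I will subtract baseline from light-on distance per minute for every mouse, then report the difference between the group means with its confidence interval.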